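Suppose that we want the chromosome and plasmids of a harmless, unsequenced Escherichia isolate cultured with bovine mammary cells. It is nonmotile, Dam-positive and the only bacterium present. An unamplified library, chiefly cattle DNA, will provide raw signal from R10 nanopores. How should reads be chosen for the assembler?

The target is a minority, most easily obtained by discarding recognisable background. Any background that escapes is then mistaken for target. In the same way, ATP that stays with a protein through purification, probably from its expression host, gets counted as newly bound.

Here, escaped cattle repeats could inflate depth, knot the assembly and appear as plasmids. Newer pores and a complete host reference may lessen this, so it needs testing.

Treat unaligned reads as candidates only, and select those bearing Dam 6-methyladenine, which is identifiable without a bacterial reference. Basecall with a matching modification model, preserving the tags that FASTQ conversion usually drops. Try a minimum of three confidently called sites, half or more methylated, using cattle reads as negatives. Assemble with and without selection, and screen both plasmid lists against cattle repeats.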